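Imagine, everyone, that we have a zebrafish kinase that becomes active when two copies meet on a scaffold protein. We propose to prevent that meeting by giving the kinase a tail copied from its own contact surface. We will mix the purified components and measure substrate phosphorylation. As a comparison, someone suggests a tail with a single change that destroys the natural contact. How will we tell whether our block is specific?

A hasty report would call the block a fusion artifact if both tails inhibited, and it could be quite wrong. Destroying an interface and disarming a tail are different things.

Caspase-9 shows why. Put F404D into its own dimerization motif, and self-association is disrupted. Put F404D into a tethered copy, and that copy still completely inhibits the full-length uncleavable enzyme on Apaf-1 apoptosomes. Perhaps it still binds the intact motif, though that is unproven. Now scramble the native tail, and activity on purified apoptosomes equals that of the enzyme with no tail. So the sequence does matter, and the point mutant would have misled you.

We cannot assume that a fish kinase follows caspase-9, but this tells us where to begin. Keep the motif's amino acids, jumble their order, and use the identical linker. Then set up unfused, native-tail and scrambled-tail kinase at equal concentrations, with precisely the kinase form, scaffold and buffer we mean to study. When the native tail inhibits and the scramble matches unfused kinase, we take the scramble as our control.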